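Dear Student,

Anyone weighing single cells in liquid would assume that faster weight gain means faster biosynthesis. Yet cells swell on entering mitosis, and the solutes they take in, possibly ions, can register as growth. Blocking the swelling, while confirming that protein synthesis continues unchanged, gives a better estimate. An instrument reports everything it responds to, whatever we choose to call the number.

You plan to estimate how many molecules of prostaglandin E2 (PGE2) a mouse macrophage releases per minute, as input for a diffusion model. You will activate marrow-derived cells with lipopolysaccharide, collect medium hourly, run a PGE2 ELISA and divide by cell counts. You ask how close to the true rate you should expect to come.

Your model takes a signal literally as an amount of one substance, so anything else that feeds the signal gets counted too. Your antibody corresponds to the balance, and the PGD2 and thromboxane released by activated macrophages may correspond to the solutes. I would expect your rate to be high, if anything, and the model to let PGE2 act too far from the cell.

Unfortunately, you cannot borrow the inhibitor trick. Indomethacin shuts down all these cyclooxygenase products together, so a vanished signal would not tell you whose it was.

A kit sold as PGE2-specific can read well above mass spectrometry in these supernatants, probably because it recognises related lipids. Not every laboratory finds this, so measure your own gap. Freeze duplicate aliquots at each time, and send one for liquid chromatography with tandem mass spectrometry, with 2–3 ng of deuterated PGE2-d4 added per mL before extraction. Compare each pair, and fit your secretion rate to the mass spectrometry values.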